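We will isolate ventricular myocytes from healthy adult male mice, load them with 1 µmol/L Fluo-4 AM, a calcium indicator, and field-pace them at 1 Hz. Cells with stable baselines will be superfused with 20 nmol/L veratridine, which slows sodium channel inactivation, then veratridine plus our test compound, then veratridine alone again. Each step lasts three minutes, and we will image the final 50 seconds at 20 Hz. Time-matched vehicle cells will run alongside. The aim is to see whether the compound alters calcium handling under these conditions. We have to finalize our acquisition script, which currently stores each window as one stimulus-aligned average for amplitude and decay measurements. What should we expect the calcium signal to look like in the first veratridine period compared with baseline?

At 20 nmol/L, veratridine is far below the micromolar concentrations that modify most sodium channels, which might suggest little effect. However, peak sodium current is so large that a fraction of a percent persisting can rival the currents governing repolarization. Veratridine also favors open channels, and three minutes of pacing supplies 180 beats over which sodium can accumulate. Because the sodium-calcium exchanger trades three sodium ions for each calcium ion, a ten percent rise in internal sodium raises its equilibrium calcium level by about a third. The sarcoplasmic reticulum then loads further, and release rises steeply with load.

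The response therefore need not be a uniform enlargement of each beat. Delayed repolarization can reopen calcium channels, producing plateaus or secondary peaks, while an overloaded store can release calcium between stimuli. Both are threshold events that vary among beats and cells. In an average of 50 beats, an extra peak occurring five times shrinks to a tenth of its height, or less if its timing varies. It would resemble slower decay or a raised baseline, and a compound that suppressed it could be misread as speeding calcium removal.

Dye buffering, bleaching and rundown are lesser concerns, given the modest loading, time-matched vehicle cells and return to veratridine alone. Sampling every 50 ms will blunt the fast peak somewhat, but it can resolve decay and extra releases lasting hundreds of milliseconds. The important information would be captured and then lost at the averaging step.

Expect somewhat larger, longer transients, possibly with higher diastolic calcium, and a substantial risk that some cells show intermittent plateaus, secondary peaks or unstimulated releases. Confidence in the direction is moderate, and the frequency of irregular beats at this dose is uncertain, but averaging would certainly obscure them. Change the script to save each full 1,000-frame trace with its stimulus times, and score irregular events beat by beat before averaging only the regular beats for amplitude and decay.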